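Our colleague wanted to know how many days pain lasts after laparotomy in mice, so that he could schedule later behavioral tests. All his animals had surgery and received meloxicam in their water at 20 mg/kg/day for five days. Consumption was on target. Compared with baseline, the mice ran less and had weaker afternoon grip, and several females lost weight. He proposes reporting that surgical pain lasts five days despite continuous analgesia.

Most people would first time the return to baseline, trusting the bottle weights as proof of cover. Here that cannot give the duration of pain. Mice drink mostly at night, and meloxicam's half-life is about 2.3 hours. Eight hours without drinking leaves 0.5^(8 ÷ 2.3), or about 9%, so afternoon levels were probably below the estimated therapeutic range, although lost pain relief is unproven.

The treatment could also explain his findings. This course can injure the gut and cause serious illness, especially in females, and may itself reduce grip and running.

He should have the veterinarian examine the mice losing weight now, and withdraw the claim. Any repeat needs a different regimen, such as carprofen with its efficacy confirmed and separate cover for surgery and early recovery. In both sexes, he should check plasma at the end of each lighting phase, early and late in treatment, and examine stomach and small-intestine histology. He can then estimate recovery against treated, unoperated mice tested at the same hours.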